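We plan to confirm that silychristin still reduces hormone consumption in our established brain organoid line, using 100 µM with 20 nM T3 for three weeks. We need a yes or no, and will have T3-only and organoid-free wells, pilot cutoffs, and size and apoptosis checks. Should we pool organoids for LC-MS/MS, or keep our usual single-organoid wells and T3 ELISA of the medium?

Whenever an inhibitor is judged by a convenient assay, I ask whether it measures the process or some later reaction, which may run the other way. With chronic silychristin, T3-responsive transcripts can inexplicably rise, making effective treatment look useless.

That trap requires expression to stand in for hormone handling. Your ELISA measures the remaining hormone itself, under conditions where depletion is a suitable endpoint. Metabolite profiling would help to assign a mechanism, but you aren't asking for one.

Keep the ELISA. Sample at your fixed time, 48–72 hours after a complete change, calculate 1 − (T3 with organoid / T3 without), and apply your existing cutoff.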